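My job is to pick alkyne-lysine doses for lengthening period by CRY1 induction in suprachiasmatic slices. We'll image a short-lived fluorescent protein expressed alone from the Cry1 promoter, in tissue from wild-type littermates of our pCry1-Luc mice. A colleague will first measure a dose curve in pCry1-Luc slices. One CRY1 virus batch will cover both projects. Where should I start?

Virus potency is the obvious worry, but we'll share a batch. Next, I'd be borrowing sensitivity across reporters, which can mislead when a label is joined to working machinery and impedes its contacts. An enzyme fused to the wrong end of a bacterial protein can hinder its secretion, possibly by hiding a signal. Likewise, perhaps because CRY1's partner carries luciferase, PER2::Luc slices show as little as half the lengthening of pCry1-Luc slices, and miss the low-dose effect.

That explanation needs a fused clock protein, though. Both our reporters merely borrow a promoter, leaving PER2 native. I'll take the doses and starting effect estimates straight from my colleague's curve, and run the usual vehicle controls.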